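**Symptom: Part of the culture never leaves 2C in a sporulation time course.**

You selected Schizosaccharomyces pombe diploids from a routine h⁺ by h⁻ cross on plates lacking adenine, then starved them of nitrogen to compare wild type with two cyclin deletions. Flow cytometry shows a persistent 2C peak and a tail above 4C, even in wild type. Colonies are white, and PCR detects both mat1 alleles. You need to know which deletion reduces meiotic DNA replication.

**Likely cause:** The cultures are mixtures. Diploids expressing a single mating type cannot start meiosis and should remain at 2C, while mating and clumping add high-DNA events. Neither colony color nor bulk PCR rules this out. Continued mat1 switching is the inferred explanation, and the affected share is poorly known.

**Fix:** Change the parents. Use prototrophic mat1-P and mat1-M strains that both carry H1Δ17, which blocks switching. Mark one mat1 allele with linked natMX and the other with hphMX, so that growth on both drugs requires both alleles. Introduce each cyclin deletion into both parents with a third marker. Cross on malt extract agar, transfer to yeast extract agar containing both antibiotics a day later, and use colonies promptly, before they overgrow and sporulate.

**Confirm:** With differently colored map3 and mam1 promoter reporters, starved cells should lie mostly on the diagonal of a two-color plot. Wild type should sporulate within 24 hours without mating. Expect to keep roughly 70–95% of cells after excluding clumps.

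**If you cannot rebuild:** Add the reporters and analyze only small starved cells expressing both.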